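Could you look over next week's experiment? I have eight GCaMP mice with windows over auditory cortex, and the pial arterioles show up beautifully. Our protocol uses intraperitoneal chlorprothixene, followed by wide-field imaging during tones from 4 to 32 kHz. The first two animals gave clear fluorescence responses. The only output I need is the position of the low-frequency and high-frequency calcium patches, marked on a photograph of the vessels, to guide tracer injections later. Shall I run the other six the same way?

Yes, keep your protocol. Chlorprothixene causes trouble when arteriole dilation is the measurement, because it can all but remove that response while wide-field calcium looks normal. For that purpose I would use awake mice, or about 1% isoflurane alone. Your vessels serve only as landmarks, and your readout is the signal that is largely spared. Average the fluorescence change for each tone, locate the patches and overlay them on your photograph. Experience with this sedative varies among labs, so check that the patches stand out from silent trials and reproduce across repeats.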